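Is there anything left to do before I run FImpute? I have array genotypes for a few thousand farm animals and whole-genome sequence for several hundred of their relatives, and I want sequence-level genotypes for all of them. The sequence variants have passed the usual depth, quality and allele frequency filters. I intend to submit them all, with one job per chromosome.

First count sequence variants and array markers in non-overlapping 1-Mb windows. Flag windows with few markers relative to the chromosome median, especially those also rich in variants. Quality filters miss these stretches, where markers probably cannot distinguish haplotypes, and a few such megabases can make FImpute abort a whole chromosome.

If a job aborts, remove its most extreme flagged block from both genotype files and the map, renumber the markers and rerun. Keep the other flags, because those windows can impute poorly in finished jobs. No cutoff is validated, so check them by masking sequenced animals withheld from the reference.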